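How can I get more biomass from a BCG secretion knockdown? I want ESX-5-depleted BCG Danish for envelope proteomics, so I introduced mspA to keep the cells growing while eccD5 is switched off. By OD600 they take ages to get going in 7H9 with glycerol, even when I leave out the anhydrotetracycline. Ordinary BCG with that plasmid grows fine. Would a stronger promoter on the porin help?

Try changing the broth first. Mix it yourself and leave out both copper and zinc. At 7H9 levels, each can hold back an ESX-5 knockdown carrying MspA, so dropping copper alone won't cure it. The iron can stay. Your slow start without drug fits this explanation, because the sensitivity doesn't require repression, and wild type with the porin escapes it.

This is known from one M. tuberculosis strain, so check your BCG by returning each metal separately. Compare against controls in the same homemade broth, where everything may grow more slowly.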